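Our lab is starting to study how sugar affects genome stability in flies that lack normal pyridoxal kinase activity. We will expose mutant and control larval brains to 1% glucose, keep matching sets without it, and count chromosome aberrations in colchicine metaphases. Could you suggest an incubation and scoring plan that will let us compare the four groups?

Put 1.7 mM tyrosine in every dish from the beginning. With colchicine alone, some two-fifths of dividing cells in glucose-exposed mutants hold on to their spindles, so matched handling gives unmatched arrest. Tyrosine removes about half of that resistance. Pyridoxal phosphate helps similarly but also prevents breaks, so save it for rescue experiments.

Dissolve the tyrosine in warm 0.7% NaCl, let it cool, and add 10% fetal bovine serum, plus glucose where required. Keep the brains in 2 mL at 25°C for four hours, adding colchicine to 10 µM at 2.5 hours. Follow with hypotonic swelling and fixation. Try to score 800 metaphases across eight or more brains per group, expressing each brain's result as aberrations per 100 metaphases.

Arrest will still be incomplete, so note anaphases and measure spindle retention in parallel brains stained for tubulin. Support for this approach comes from a single allele, and tyrosine's apparent lack of effect on breakage rests on little data. Check it by also scoring mutants given glucose without tyrosine.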